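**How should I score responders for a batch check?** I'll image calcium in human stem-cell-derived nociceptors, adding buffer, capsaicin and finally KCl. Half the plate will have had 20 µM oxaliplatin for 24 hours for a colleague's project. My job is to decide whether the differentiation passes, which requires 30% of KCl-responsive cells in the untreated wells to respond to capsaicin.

**Best answer**

People will warn that dead or undifferentiated cells dilute your percentage, but your KCl criterion deals with that.

A subtler issue is that the customary threshold comes from a mock stimulus. If the mock excites anything, real activity gets labelled as noise and the true effect is undercounted. That may well happen on your colleague's half, since oxaliplatin can make neurons react to pipetting, pushing the threshold above real capsaicin responses.

To affect your decision, though, those recordings would have to enter your calculation, and your pass mark concerns only untreated wells. Use the ordinary rule. Take each untreated well's mean buffer response plus three standard deviations, count capsaicin responses above it, and compare with your 30%.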